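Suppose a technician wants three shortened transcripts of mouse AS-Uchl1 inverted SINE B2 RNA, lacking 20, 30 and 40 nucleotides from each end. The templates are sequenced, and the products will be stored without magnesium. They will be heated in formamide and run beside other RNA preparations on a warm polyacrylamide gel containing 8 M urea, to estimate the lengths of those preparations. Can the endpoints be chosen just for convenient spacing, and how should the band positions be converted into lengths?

Begin with what sets a band's position. An electric field pulls on the RNA's phosphates while the gel hinders the chain according to its size and shape. For a folded molecule, shape depends on base pairing, and pairing can depend on where the chain ends.

That dependence is real for this SINE B2 RNA in magnesium-free solution. Its core loses native pairing after a 30-nucleotide cut at each end, then recovers it when more of the 3′ end is removed. Anyone using such a fragment to represent the folded parent needs to compare their imino NMR spectra, which register base pairs.

Here, heat, formamide and urea remove the pairing. Whichever fold a transcript adopts in storage, it travels as an unfolded chain. Shape drops out as a separate variable, leaving length to govern migration.

Over a gel's useful range, distance d falls approximately linearly with the logarithm of length N:

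d = a − b log N.

For two markers with lengths N1 and N2 at distances d1 and d2, subtraction removes a, and taking a ratio removes b:

(d − d1)/(d2 − d1) = (log N − log N1)/(log N2 − log N1).

Calling the left side f gives N = N1 × (N2/N1)^f. A band halfway between two markers thus has a length near their geometric mean. The procedure follows directly.

1. Calculate each marker's length from its template, including any added nucleotides that are transcribed.

2. Heat markers and samples in formamide loading solution, and load them on the same prewarmed urea gel.

3. Run and stain the gel, then measure from the wells to the band centres.

4. For each unknown within the marker range, take the two flanking markers, calculate f and solve for N.

Nothing in this calculation requires a native fold. The technician should choose the endpoints for spacing and make all three markers as proposed.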